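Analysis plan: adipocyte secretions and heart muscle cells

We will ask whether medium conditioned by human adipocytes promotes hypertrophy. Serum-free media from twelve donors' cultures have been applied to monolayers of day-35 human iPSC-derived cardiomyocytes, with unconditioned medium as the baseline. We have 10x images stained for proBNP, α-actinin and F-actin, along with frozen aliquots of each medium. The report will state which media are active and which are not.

The responding cells are flat human iPSC-derived cardiomyocytes, in which NPPA or NPPB mRNA can rise two- to fivefold without detectable changes in proBNP staining or 10x morphology. All twelve media will therefore be classified by quantitative PCR, whatever their images show.

**Exposure.** Four independent differentiations will receive each medium for 24 hours at a nontoxic dilution. Controls will be unconditioned medium containing vehicle, 100 nM endothelin-1 or the moderate stimulus bryostatin-1 at 10 nM.

**Calculation.** After averaging technical replicates, we will subtract the mean Cq of ACTB and 18S from each target's Cq to obtain ΔCq. Fold change is 2^−(ΔCq treated − ΔCq vehicle), with confidence intervals calculated across differentiations.

**Decision.** A medium is inactive only if both positive controls respond and both genes' upper confidence limits fall below a threshold based on vehicle variability, provisionally 1.5-fold. Ambiguous media will be retested.

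**Interpretation.** Images will provide support only. Their sensitivity is poorly established across lines, so we will check whether they detect bryostatin-1. Raised transcripts will be reported as hypertrophy-associated signaling, which does not establish growth.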